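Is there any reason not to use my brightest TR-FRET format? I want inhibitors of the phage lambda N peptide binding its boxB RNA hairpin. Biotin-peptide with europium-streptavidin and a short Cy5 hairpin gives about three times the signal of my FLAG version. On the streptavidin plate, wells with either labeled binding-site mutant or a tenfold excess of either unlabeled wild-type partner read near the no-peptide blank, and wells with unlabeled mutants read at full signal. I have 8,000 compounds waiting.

Your streptavidin signal already disappears with binding-site mutants and wild-type competitors, while mutant competitors leave it alone. It therefore reports the interaction you want to inhibit, and you should use the brighter format.

Brightness misleads when much of the signal survives those controls. That can happen with Tat and TAR, where streptavidin on either partner can give a strong signal that resists competition, and a dimmer FLAG format with short RNA is the remedy. That evidence covers one pair in one buffer. Your own plate shows that the problem is absent here, so changing tags would only cost you signal.

You can carry on with ordinary assay development.

1. Express each well as the emission at 665 nm divided by the emission at 615 nm, and keep the buffer and linkers you have tested.
2. Titrate peptide against RNA in a grid, starting near 50 nM each. Pick low concentrations that still give a comfortable window.
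3. Titrate europium-streptavidin separately, since adding more detection reagent does not always help.
4. Fix the timing. A reasonable start is 30 minutes for the partners and compound, followed by 30 minutes with the detection reagent. Match the solvent concentration in all wells.
5. Run replicate uninhibited and competitor-treated wells. From their means and standard deviations, compute Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂|. Proceed when it exceeds 0.5.
6. Screen the 8,000 compounds with both kinds of control on every plate. Inspect the two emission channels for compounds that quench or fluoresce.
7. Retest hits across a range of doses, and confirm disruption of the complex by gel shift. If you move into cells, compare an N-dependent reporter with an N-independent one and measure viability. As in most screens, expect many primary hits to drop out.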